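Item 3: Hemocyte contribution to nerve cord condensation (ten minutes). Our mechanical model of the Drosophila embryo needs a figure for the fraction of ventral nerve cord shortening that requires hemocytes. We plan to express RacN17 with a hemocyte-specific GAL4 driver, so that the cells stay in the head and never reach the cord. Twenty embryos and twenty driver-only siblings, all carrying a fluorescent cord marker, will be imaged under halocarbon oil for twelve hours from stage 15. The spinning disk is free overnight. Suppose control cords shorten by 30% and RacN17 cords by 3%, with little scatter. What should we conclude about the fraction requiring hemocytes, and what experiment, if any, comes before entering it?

The arithmetic is tempting, since losing 27 of 30 percentage points gives 90%. But that treats an embryo with hemocytes trapped in its head as equivalent to one without hemocytes, and I need to know what else could leave its cord nearly unshortened.

Twelve hours under oil and laser light could compromise development, but the siblings share those conditions and shorten well, so imaging alone is no explanation. RacN17 in glia or neurons could block condensation directly, although a driver that is hemocyte-specific as stated makes that unlikely. Small staging differences could hardly produce a tenfold gap over so long a recording.

The trapped cells are harder to dismiss. They remain alive and can still secrete collagen IV and other matrix components. If some reaches the cord and supports the remaining shortening, the true fraction lies between 90% and 100%, which is a small error. The opposite error has no such tight limit. Matrix-secreting cells crowded in the head could deposit material abnormally around the brain, which is continuous with the cord, or disturb development more generally. Either could suppress shortening that neurons and glia would otherwise achieve without hemocytes. Driver-only siblings have no such accumulation, and low scatter shows only that the effect is reproducible.

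Another migration block would share this ambiguity. Killing the cells early separates the explanations, because simple loss of their contribution predicts about 3% shortening again, whereas interference by misplaced cells predicts appreciably more. If hemocyte-free cords shortened by 12%, for example, the model would need 60%.

I would not enter 90% yet. I am confident that blocking dispersal impairs shortening, but there is an unresolved risk that trapped cells exaggerate the requirement. First I would ablate hemocytes genetically from early embryogenesis and repeat the imaging with siblings, confirming that the cells are gone by stage 15 and that the embryos keep developing. I would enter one minus the ratio of ablated to control shortening.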